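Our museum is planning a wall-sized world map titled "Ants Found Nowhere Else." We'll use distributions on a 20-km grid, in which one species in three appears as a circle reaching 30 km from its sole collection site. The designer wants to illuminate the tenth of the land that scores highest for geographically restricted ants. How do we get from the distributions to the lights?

One collection site becomes an area A of 2,827 km². Weighted by the usual 1/A, that ant shines as brightly per cell as about 28 species each covering 80,000 km². Repeated across a third of the species, this should sprinkle the wall with isolated lights, some perhaps marking only collecting trips.

Adding a constant to both areas narrows the gap: with 60,000 km², it becomes about twofold. So sum **1/(A + 60,000)** per cell and light the top tenth on an equal-area map, adjusting the constant until stray lights fade and well-known small centers still glow.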